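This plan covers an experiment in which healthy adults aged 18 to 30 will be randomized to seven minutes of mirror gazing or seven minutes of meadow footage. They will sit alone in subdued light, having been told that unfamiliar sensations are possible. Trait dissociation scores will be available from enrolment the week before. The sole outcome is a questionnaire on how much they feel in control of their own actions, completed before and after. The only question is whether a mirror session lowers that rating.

A difference between arms shows an intervention's effect on an outcome only as far as the control leaves that outcome alone. A control must therefore be judged against the particular thing being measured.

Nature footage fails this test when the target is depersonalization/derealization or absorption. Viewed alone in low light, it raises the first in average and high trait dissociators and the second at all trait levels. Experiments that need a contrast in depersonalization/derealization should use article reading.

Our only outcome is self-reported agency, and we make no claim about what state brings any change about. Video does not detectably lower that rating. Reading can lower it in high dissociators, so changing to an article could conceal part of the effect we are looking for. The meadow footage suits this question, and the analysis will be conventional.

1. We will fix the sample size in advance, using the smallest fall in agency that we would consider meaningful.
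2. We will score the questionnaire so that higher values mean a stronger feeling of control, and analyse participants in their assigned arms.
3. We will tabulate mean scores before and after in each arm, with the number of missing responses.
4. We will fit the linear model: final agency = intercept + b₁ × arm + b₂ × initial agency + b₃ × trait score. Arm is coded 1 for mirror and 0 for video.
5. We will inspect the residuals and use robust standard errors if their spread is uneven.
6. We will report b₁ with its 95% confidence interval, describing it as an effect on reported agency.

If the interval lies wholly below zero, we will conclude that the mirror session lowers self-reported agency relative to the footage. Otherwise, we will report that no reduction was shown and state how large a fall remains compatible with the data. The video control stays as planned.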